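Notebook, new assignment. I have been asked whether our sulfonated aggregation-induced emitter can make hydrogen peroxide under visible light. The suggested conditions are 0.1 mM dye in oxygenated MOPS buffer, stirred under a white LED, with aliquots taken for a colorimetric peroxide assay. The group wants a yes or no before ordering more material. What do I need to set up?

First I must check whether the dye aggregates in this exact buffer, by comparing its glow and scattering with a fully dissolved sample. A cationic distyrylanthracene stays dissolved and makes no detectable hydrogen at 0.1 mM even in 1 M ascorbic acid, although its aggregates work. Mine could be misjudged similarly.

Sodium iodide assembles that dye, but I can't assume it suits an anion, and it could disturb peroxide measurements. If my sample is dim and clear, I'll try more dye or concentrated NaCl. I will answer no only after testing confirmed aggregates.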